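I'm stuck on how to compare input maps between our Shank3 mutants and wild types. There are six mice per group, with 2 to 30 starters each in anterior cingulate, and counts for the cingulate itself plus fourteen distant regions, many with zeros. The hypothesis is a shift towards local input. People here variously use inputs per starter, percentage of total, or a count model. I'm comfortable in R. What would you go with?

I'd use a beta-binomial model of local versus distant counts, with one row per mouse. It tests your hypothesis directly, allows for variation between animals, and avoids the zeros by pooling the fourteen distant regions.

In glmmTMB, fit `cbind(local, distant) ~ genotype` with `family = betabinomial()`, excluding starters from the local count. Report the odds ratio and confidence interval, and plot each mouse's local fraction. With only twelve animals, back it up with an exact permutation test on those fractions (there are 924 allocations).

Then add `log(starters)` as a sensitivity check, since the local fraction can vary with starter number, and check that starter layers are similar between genotypes. Fix the local boundary blind to genotype.

TVA leak adds false local inputs, which could mimic your shift if mutants have fewer starters. Count these in several Cre-negative controls matched for virus, dose and survival time, confirming that distant regions are clean. Unless local counts dwarf this background, also report (mean local − mean control)/mean distant per genotype, bootstrapping mice and controls. Check that the difference survives subtracting the highest control count, keeping mice that fall to zero or below.

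Percentages are good for displaying the map. I'd avoid inputs per starter as the main test, since missing one starter out of two doubles the value.

A higher local fraction could mean more local or less distant input. To explore which, fit negative binomial models to each count with `log(starters)` as a covariate. Treat individual regions as exploratory, pooling sparse ones anatomically and applying a false discovery rate correction. You're unlikely to need zero inflation.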